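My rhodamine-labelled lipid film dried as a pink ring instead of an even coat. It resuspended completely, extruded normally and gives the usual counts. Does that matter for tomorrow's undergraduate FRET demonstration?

No, it should be fine for tomorrow. A ring simply marks where the lipid was deposited as the solvent evaporated. An even film is easier to hydrate, but yours resuspended completely, extruded normally and gives the usual counts, so there is no reason to remake it.

Keep the vesicles wrapped in foil in the fridge overnight, and don't freeze them. Before the class, let them reach room temperature, mix gently and run one aliquot through the demonstration to set the gain. If donor and rhodamine are in the same vesicles, keep some Triton X-100 handy: adding about 0.1 to 0.2% separates the dyes and gives students a clear jump in donor fluorescence.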